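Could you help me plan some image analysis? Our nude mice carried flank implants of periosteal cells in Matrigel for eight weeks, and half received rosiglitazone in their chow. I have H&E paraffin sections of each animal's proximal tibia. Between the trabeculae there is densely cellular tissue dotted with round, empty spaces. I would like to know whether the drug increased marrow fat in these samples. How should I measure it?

A quick threshold on white pixels would overstate the fat by including sinusoids and cracks. With those excluded, standard H&E morphometry will answer your question.

Empty circles become ambiguous inside a Matrigel implant, where leftover gel can resemble fat for two months, and there I would ask for perilipin and Oil Red O before naming them. Your sections come from the tibia, however, and the gel went into the flank. You are looking at native marrow, so you can read its adipocytes in the usual way.

Code the slides to hide the treatment. Choose a region of fixed length at a fixed distance below the growth plate, because marrow fat varies greatly along the bone and inconsistent placement could swamp a drug effect. Outline the marrow, leaving out trabeculae, and select the smooth, round or oval profiles with thin rims. Report their area as a percentage of marrow area, along with their number per square millimeter. Average several levels for each mouse, then compare the diets with mice as your replicates.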